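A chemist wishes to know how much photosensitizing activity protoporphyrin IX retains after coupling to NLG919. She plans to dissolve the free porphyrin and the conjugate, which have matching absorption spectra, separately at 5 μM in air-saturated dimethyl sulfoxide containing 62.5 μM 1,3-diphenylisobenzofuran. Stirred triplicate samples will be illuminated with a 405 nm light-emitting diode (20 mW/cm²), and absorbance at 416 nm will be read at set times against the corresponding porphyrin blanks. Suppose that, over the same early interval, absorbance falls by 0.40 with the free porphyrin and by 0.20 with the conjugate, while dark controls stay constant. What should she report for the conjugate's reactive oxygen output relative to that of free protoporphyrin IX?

Diphenylisobenzofuran (DPBF) loses its absorbance when it reacts with singlet oxygen. Since the two porphyrins absorb equally, it is tempting to divide 0.20 by 0.40 and report 50%. That is valid only if nearly all the bleaching is caused by the porphyrin.

Here the 405 nm light falls almost on DPBF's own absorption maximum. Using rough extinction coefficients, 62.5 μM DPBF has an absorbance of about 1.3 in a 1 cm cell, compared with about 0.8 for 5 μM porphyrin. The probe therefore absorbs more of the light than the sensitizer does, and in aerated solution excited DPBF readily brings about its own oxidation. Direct bleaching could well be a substantial part of both readings. The dark controls cannot reveal it, and the porphyrin blanks remove only the porphyrin's absorbance.

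Although both samples share this background, an added term does not cancel in a ratio. If direct bleaching contributes b, the relative activity is approximately (0.20 − b)/(0.40 − b). For illustration, b = 0.05 gives 43%, b = 0.10 gives 33%, and b = 0.20 would mean that the conjugate is inactive. Her data cannot distinguish these cases.

She should illuminate DPBF alone under the same conditions to gauge the background, remembering that this somewhat overstates it because the porphyrin shades the probe in the real samples. Better still, she should repeat the comparison at about 630 nm, where the porphyrin absorbs and DPBF does not, keeping an illuminated probe-only control and comparing corrected initial rates.

She should not report 50% retention. The present data show only that the conjugate's output is at most about half that of free protoporphyrin IX, and it may be considerably less.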